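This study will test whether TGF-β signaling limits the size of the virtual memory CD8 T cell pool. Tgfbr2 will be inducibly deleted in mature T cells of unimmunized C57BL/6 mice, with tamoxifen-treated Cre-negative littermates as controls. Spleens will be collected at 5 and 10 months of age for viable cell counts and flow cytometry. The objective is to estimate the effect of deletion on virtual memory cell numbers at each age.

**Primary outcome.** We will count Ly49− cells within the CD44hi CD122hi CD49dlo gate. The undivided gate is unsuitable because it also contains Ly49+ regulatory T cells (Tregs). TGF-β sustains these Tregs while restraining virtual memory cells, so a loss of one could conceal a gain in the other. Tregs also reach their maximum at around 10 to 12 months, making the distortion unequal between our age groups.

**Staining and gating.** Clone 14B11, which recognizes Ly49C/F/I/H, will occupy a dedicated channel. Ly49A and Ly49G2 will be stained for a stricter secondary analysis. Gating will proceed through live singlet lymphocytes, CD3+ CD8β+ cells, CD44hi cells and CD122hi CD49dlo cells. The last gate will be partitioned by Ly49, with naive CD8 cells defining background and NK cells confirming positive staining.

**Calculation.** The Ly49+ proportion, f, will be determined individually, and no group average will be substituted. Virtual memory frequency will equal the undivided gate's frequency among CD8 cells × (1 − f). The Ly49+ frequency will equal that same starting frequency × f. Each will be multiplied by total splenic CD8 cells to obtain absolute numbers.

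**Quality checks.** A fixed portion of each sample will be tested for strong Helios enrichment among Ly49+ cells. Foxp3 will be omitted because it does not mark this population. CD122 brightness will be examined for genotype shifts that could move cells across the boundary.

**Comparison.** Log counts of each subset will be modeled separately by genotype, age and their interaction.

**Limitations.** Ly49+ cells will be described as enriched for Tregs, since those lacking Helios remain unclassified. Conclusions will not extend to other strains, tissues or germline deletions. Because support from other laboratories is mixed, we will display divided and undivided results together to check whether the separation matters here.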